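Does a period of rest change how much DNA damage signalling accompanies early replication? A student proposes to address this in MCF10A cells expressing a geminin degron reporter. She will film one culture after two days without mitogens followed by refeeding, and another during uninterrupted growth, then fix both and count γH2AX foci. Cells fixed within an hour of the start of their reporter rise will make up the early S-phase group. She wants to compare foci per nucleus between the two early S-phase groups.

Question 1. Would fewer foci in the refed group show that its early replication causes less damage signalling?

No. Her groups are matched for time since APC/C-Cdh1 inactivation, which is what reporter onset marks. Cycling cells begin synthesis at roughly that point, but in MCF10A cells in their first cycle after starvation, median EdU becomes detectable about an hour later. She would be comparing replicating cells with a group in which many show no detectable synthesis yet. That mismatch alone could change the count of replication-associated foci.

Question 2. What should she do before choosing her groups?

She should measure the gap in her own cultures, because the hour is a rough value from limited evidence and may not hold for her reporter or onset rule. She films both cultures in parallel and calls onset identically. While cells are entering S phase, she ends the movie with 10 μM EdU for 15 minutes, fixes, stains for EdU and γH2AX, and matches each cell to its trace. She then bins cells by time since onset, with more than 50 per bin, and plots median EdU for each culture. Finally, she applies one criterion to find where each curve rises clearly above background, and checks that replicates agree.

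Question 3. How should the result shape her comparison?

If both curves rise at onset, her original groups stand. If the refed curve lags, the first thing to try is adding that measured lag to the refed onset times and starting her selection window there. This aligns populations by estimated time of detectable synthesis, without dating the start in any one cell. She should not call the skipped EdU-negative cells G1, since it is unresolved whether replication starts late or is initially too faint to see.

Given a lag, she should report the original comparison as one of cells just after APC/C-Cdh1 inactivation, and draw conclusions about early replication only from groups that show EdU incorporation.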